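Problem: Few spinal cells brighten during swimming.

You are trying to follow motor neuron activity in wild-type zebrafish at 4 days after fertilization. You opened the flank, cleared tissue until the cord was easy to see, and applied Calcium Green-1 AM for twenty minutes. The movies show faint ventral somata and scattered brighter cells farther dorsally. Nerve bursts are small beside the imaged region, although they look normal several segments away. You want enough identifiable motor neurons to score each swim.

Start again with a fresh larva, peel away nothing but skin, and extend the dye bath to a full sixty minutes. Loading probably occurs along motor axons in the muscle. Clearing that tissue may have cut them, which would explain both poor filling and small bursts. The dorsal cells may be interneurons reached through the exposed cord, and twenty minutes may be too brief. This diagnosis is reasoned from the likely mechanism and has not been tested directly.

1. Prepare stock from 50 µg of Calcium Green-1 AM and 20 µL of Pluronic F-127:DMSO (1:4). Dilute it fiftyfold in Ringer's to 50 µg/mL.
2. Under 0.02% tricaine, lift the midbody skin from each side. **Leave every muscle layer in place.**
3. Cover the muscle with dye for **one hour**, shielded from light, and rinse well.
4. Immobilize with 0.1 mM α-bungarotoxin and rinse away the tricaine.
5. Record the nerve at a cleft between myotomes while filming at about 20 Hz. Widefield optics and a 20× or 40× dipping lens will do.
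6. Correct for background and calculate ΔF/F = (F − F0)/F0, using the mean of about ten resting frames as F0. Try a 10% cutoff and compare it with fluctuations between swims.

A good preparation labels the large majority of local motor neurons, with only about 5% of labeled cells being something else and little uptake by sensory neurons. Expect around two thirds to respond in a given swim, though this varies greatly. Silence alone is no reason to reload.

The selectivity estimate is provisional and borrowed from another dye. To verify it, substitute Rhod-2 AM in larvae with GFP-positive motor neurons, then score the share of GFP cells dyed and the share of dyed cells lacking GFP. Return to Calcium Green for activity, because Rhod-2 responds weakly. Revalidate if you change indicators or use fish older than six days.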